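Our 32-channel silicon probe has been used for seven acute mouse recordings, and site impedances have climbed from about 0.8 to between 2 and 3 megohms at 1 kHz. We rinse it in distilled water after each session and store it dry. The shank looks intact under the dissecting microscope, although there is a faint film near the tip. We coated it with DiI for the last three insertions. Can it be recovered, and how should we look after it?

It can probably be recovered. The film and rising impedance suggest dried protein and tissue, which water alone won't remove, perhaps with some DiI on top.

Soak the shank in fresh 1% Tergazyme for one to two hours at room temperature or up to about 40 °C, after checking the manufacturer's guidance, especially if the sites are coated. Clamp the probe so that the tip can't touch the beaker and the connector and bond area stay dry. Follow with several changes of distilled water over 30 minutes, then a minute or two in isopropanol to remove DiI, and a final water rinse. Use the enzyme first, because alcohol can fix protein onto the surface. Avoid wiping or sonicating, which can break the shank.

Remeasure at 1 kHz in fresh saline or PBS with the same reference as before. A return to around 1 megohm is a good result. If the values fall only partway or the film remains, repeat the soak overnight. If the shank looks clean but every site still reads high, test a known good electrode, since a deteriorated reference or poor connection can raise all the readings. Individual sites stuck at many megohms probably have broken traces or bonds and should be excluded.

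Should cleaning fail, ask the manufacturer about PEDOT plating or, for iridium sites, electrochemical activation. Check the noise and unit yield before retiring the probe, though, because sites at 2 megohms can still record useful spikes.

From now on, put the shank into water as soon as it leaves the brain, so that nothing dries on it. Give it 30 to 60 minutes in Tergazyme, rinse thoroughly, add the isopropanol step whenever you've used DiI, and store it dry in its box. You can keep using DiI, applied sparingly to the back of the shank. Log impedances after each cleaning to catch any buildup early.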